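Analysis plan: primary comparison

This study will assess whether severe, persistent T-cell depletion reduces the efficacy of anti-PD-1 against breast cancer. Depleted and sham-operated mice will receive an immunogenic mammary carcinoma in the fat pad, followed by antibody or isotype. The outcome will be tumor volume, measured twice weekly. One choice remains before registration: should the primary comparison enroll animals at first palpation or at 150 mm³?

An immunogenic tumor treated at first palpation may respond in both hosts. Such masking is known for subcutaneous MC38 in C57BL/6 mice and is a risk to check in the fat pad. Enrollment at 150 mm³ carries the opposite risk, that neither host responds, although findings at that size vary by laboratory. Neither outcome would show that depletion is harmless.

We will therefore pilot anti-PD-1 against isotype in intact mice with fat-pad tumors of several sizes, including just palpable and 100–200 mm³. The subsequent host comparison will test the host × treatment × time interaction in a mixed model of log volume. Reproducible separation will end the search, whereas equal benefit will prompt a more demanding setting. Every setting will be reported.

If advanced tumors resist in controls, new cohorts will receive chemoradiotherapy before blockade. This separates hosts with subcutaneous MC38 and B16F10 but is unproven here, so continuation will require clear antibody benefit in shams. Those conclusions will cover only blockade after chemoradiotherapy.

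The primary comparison will enroll at the largest size that responds in our pilot.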